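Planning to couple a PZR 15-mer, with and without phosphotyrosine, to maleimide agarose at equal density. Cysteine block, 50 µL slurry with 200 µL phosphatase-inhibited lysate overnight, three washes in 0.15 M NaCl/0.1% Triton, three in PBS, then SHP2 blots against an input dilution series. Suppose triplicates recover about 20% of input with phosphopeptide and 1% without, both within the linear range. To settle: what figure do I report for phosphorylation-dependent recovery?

Let's follow SHP2 through the tube and ask what besides phosphotyrosine could keep it there. We start with the agarose, linker and cysteine cap, any of which might adsorb some protein, while leftover maleimide could capture SHP2 through its thiols. But both resins have the same chemistry and peptide density, and the unphosphorylated one retains only 1%. That already includes bead sticking, trapped lysate and binding to the unmodified sequence. To explain 20%, background would have to rise twentyfold on adding one phosphate per peptide. The extra charge is unlikely to do that in 0.15 M salt and Triton, whereas recognition by SHP2's SH2 domains readily would. Cysteine itself leaves a small, hydrophilic cap with little net charge.

Next we look at the liquids, because SHP2 is a phosphatase and could erase its own binding site. The inhibitors limit that overnight, and although vanadate-type inhibitors act at the catalytic site, they should leave SH2 binding largely intact. The washes remove those inhibitors, and the phosphate in PBS competes weakly for the SH2 pocket, so we could lose some bound protein. With brief, cold washes and densely coupled peptide favouring rebinding, that loss should be modest. Dilute Triton should preserve the folded domains. Any such losses would lower recovery without creating the difference, and they are part of what we mean by recovery under this protocol.

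So we subtract the matched control and report phosphorylation-dependent recovery of about 19% of input SHP2, giving the 20% and 1% values alongside it, with the spread of the triplicate differences. We can also describe it as roughly twentyfold enrichment, though that ratio is less precise because its denominator is small. The 19% describes this pull-down, and is not an affinity or the fraction of SHP2 bound to PZR in cells.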